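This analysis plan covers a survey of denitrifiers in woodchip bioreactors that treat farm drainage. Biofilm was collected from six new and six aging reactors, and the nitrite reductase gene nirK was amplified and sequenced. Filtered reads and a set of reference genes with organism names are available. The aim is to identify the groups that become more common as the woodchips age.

The marker, nirK, has moved between distant taxa, so close gene relatives can carry conflicting organism names. Training on those names can leave OTUs identified merely as Bacteria. We will therefore place each reference copy in a supported protein-tree clade and add that clade to every rank, from `CladeX_Bacteria` through `CladeX_Genus`, allowing bootstrap support to gather by clade. OTUs will come from OptiClust, because greedy merging may conceal age differences. Reports will give the clade and deepest supported taxon. As the benefit for nirK is uncertain, we will compare prefixed and plain labels on held-out references.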